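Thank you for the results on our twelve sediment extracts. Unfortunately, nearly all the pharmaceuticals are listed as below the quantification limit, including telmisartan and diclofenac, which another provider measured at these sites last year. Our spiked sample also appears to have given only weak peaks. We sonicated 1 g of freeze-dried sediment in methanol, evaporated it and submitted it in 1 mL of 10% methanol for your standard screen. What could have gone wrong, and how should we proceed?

The weak spike suggests losses during preparation or signal suppression, so please don't treat these results as evidence of absence. The likeliest causes, in order, are:

- The compounds did not redissolve. Telmisartan and diclofenac can stay in the residue in 10% methanol. Avoid complete drying, dissolve in 500 µL methanol, add 500 µL water and centrifuge rather than filter.
- Co-extracted material suppressed ionisation. Dilute the extract with water to below 5% methanol, clean it up on a 200 mg polymeric cartridge and elute with 8 mL methanol.
- Extraction was incomplete. Try three 10 mL, 15-minute extractions, using methanol/water (1:1), then the same with 0.5% ammonia, then methanol. Neutralise before cleanup.

The quickest check is for us to rerun your spiked extract diluted tenfold, and separately with added standard. A weak response to the addition, or a higher corrected result on dilution, indicates suppression. Otherwise, suspect preparation losses. If you still have the evaporation tubes, send us a methanol rinse, since finding the drugs there would confirm poor redissolution.

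Before repeating all twelve, test one sediment spiked before and after extraction, ideally with labelled standards. Please also send your spike level and last year's report. If those concentrations are below our screening limits in ng/g, you will need a targeted method.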